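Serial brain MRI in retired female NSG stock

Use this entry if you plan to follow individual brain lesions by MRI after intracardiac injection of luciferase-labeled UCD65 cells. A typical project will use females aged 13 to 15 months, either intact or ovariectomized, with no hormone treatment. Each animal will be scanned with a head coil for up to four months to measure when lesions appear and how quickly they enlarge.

1. Register the project as a systemic metastasis study. Although estradiol drives this line's spread in young mice, aged NSG females develop brain and body disease without it being supplied, even after ovariectomy.

2. Pair MRI sessions with bioluminescence of the head and body, each read against tumor-free background. Essentially every mouse will have extracranial growth, which a brain scan leaves unmeasured.

3. Define a stopping point for systemic burden before injecting. An animal with a clear brain scan may still need euthanasia. Stop also for neurological deficits, 15% weight loss, or impaired eating or drinking.

4. Reserve scanner time for the whole study. About four fifths of these mice develop brain lesions, but progression is slower than in young supplemented animals.

5. Estimate enrollment as N = k/(s × p), where k is the number of affected survivors required, s is survival, and p is incidence among survivors. Old age claims about a third, so begin with s = 0.65 and p = 0.8, and order about two mice for each affected survivor you need.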